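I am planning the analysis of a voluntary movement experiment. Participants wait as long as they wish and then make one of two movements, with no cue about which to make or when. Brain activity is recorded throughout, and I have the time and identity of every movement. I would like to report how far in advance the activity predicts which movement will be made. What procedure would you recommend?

The usual approach aligns trials to the movement and reports when decoding first beats chance. Its flaw is that it keeps only moments that ended in action. A state may be necessary for a movement yet come and go many times without one. Since slow activity remembers its state, the selected trials stay separable backward in time, and the apparent lead can simply reflect relaxation time. Cross-validation and label permutation will pass this result, because those trials truly differ.

The most important change is to sample without reference to movement. Keep the whole recording and cut windows at regular times through every wait, each containing only past data.

Label each window with the next choice. For several horizons, also label it as the first movement, the second or nothing, according to what happens within that horizon. Test at natural class frequencies. Do not regroup windows by time remaining, which restores the bias.

On held-out blocks, estimate the information between signal S and outcome R, I = H(R) − H(R|S), where H is entropy. In practice, subtract your model's log loss from that of a model lacking the signal. Do this separately for choice and timing.

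Next, cluster the activity into states and estimate their transition matrix at step Δt. The relaxation time is τ = −Δt/ln|λ|, with λ the eigenvalue of second-largest magnitude. Select history length by held-out likelihood, and check that τ holds across state counts.

Finally, simulate these dynamics, letting choice-associated states trigger movements through an independent random gate matched to your event rate. Run the aligned classifier on the simulation. If it reproduces your curve, the onset is no evidence of an early decision.

Claim prediction only at horizons that pass the forward test. Real forecasting is possible, particularly when waits are comparable to τ. These steps come from simple models, remain unvalidated on recordings and need plenty of data, so check that independent sessions agree.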